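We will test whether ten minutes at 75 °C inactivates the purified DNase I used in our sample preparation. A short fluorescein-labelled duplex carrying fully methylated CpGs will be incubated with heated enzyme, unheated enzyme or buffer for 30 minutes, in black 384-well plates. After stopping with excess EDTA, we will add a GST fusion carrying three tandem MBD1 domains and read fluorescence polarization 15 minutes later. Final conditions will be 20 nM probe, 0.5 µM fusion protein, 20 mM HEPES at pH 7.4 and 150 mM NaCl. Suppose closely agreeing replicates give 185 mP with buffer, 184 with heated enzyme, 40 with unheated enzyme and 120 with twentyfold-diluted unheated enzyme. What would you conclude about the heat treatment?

Buffer gives 185 mP and active enzyme gives 40, which fits intact duplex tumbling slowly with the fusion protein and digested fragments tumbling freely. Heated enzyme, at 184, sits at the intact end of a 145 mP window.

Could the heated wells read high despite digestion? They contain denatured protein that the buffer wells lack, and aggregates can scatter polarized light. But a purified enzyme at ordinary working concentrations should contribute little against 20 nM fluorescein, and an artefact would have to land almost exactly on the buffer value in every replicate. That seems far-fetched. Evaporation during heating would concentrate the enzyme, so it would not explain lost activity either.

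The fusion is in twenty-five-fold excess and has three binding domains, so it might hold a lightly nicked duplex together and conceal some damage. The diluted enzyme tells me how much this matters. At one twentieth of the starting activity, polarization falls by 65 mP, about 45 percent of the window, with the same binding protein present. The assay therefore responds strongly to a small fraction of the original activity. The fusion also arrives after EDTA, so it cannot shield the probe during digestion, and methylation evidently does not prevent cutting.

EDTA and the final salt conditions are shared across the wells, so they cannot readily account for the contrast. DNase I might refold after cooling, but any substantial recovery during the thirty-minute incubation should have shown up as digestion. The result does not address prolonged storage or heating in a different buffer, where calcium in particular could change stability.

I would conclude that ten minutes at 75 °C inactivated the DNase I to below this assay's detection limit. Residual activity is clearly well under five percent, and probably around one percent or less, although that tighter figure is an extrapolation from a single dilution. I would adopt the treatment, with the one precaution of keeping the buffer and enzyme concentration during heating the same as in this test. I am confident in that reading, because the diluted control shows that even modest survival would have been obvious.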